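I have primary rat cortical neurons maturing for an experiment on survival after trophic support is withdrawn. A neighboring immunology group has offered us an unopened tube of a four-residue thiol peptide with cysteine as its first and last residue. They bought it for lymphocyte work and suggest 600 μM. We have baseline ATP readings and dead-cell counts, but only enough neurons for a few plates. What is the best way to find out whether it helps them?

Use the peptide in its N-acetylated, C-amidated form, and get the synthesis certificate before accepting that tube. Ac- and -NH2 indicate caps, while H- and -OH indicate free termini. Check these against the methods behind the suggested dose. Capping can decide whether a peptide with terminal cysteines rescues cells or kills them, so assume that 600 μM of uncapped material will cost you neurons. The warning has slender support and no known threshold, which makes your own dose check essential.

Spend one plate on peptide without withdrawal, covering 10 to 600 μM at your usual density and exposure time, in the intended medium. Include 20 and 50 μM, because neurons may respond at a tenth of the lymphocyte dose or less. Retain concentrations where 100 × (treated − blank)/(untreated − blank) reaches approximately 90 or above.

Then reduce the capped peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide. Apply it as withdrawal begins, giving controls equal reductant. Keep both readouts, and be prepared for only modest protection against this kind of death.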